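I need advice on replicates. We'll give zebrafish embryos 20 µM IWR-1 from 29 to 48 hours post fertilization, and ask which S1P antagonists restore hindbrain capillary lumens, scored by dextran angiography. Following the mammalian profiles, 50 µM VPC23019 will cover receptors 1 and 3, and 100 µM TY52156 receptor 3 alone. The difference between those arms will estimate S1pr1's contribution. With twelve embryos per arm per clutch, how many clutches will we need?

That subtraction assumes that each compound keeps its list of targets when you change organisms. Those lists can lengthen, shrink or switch, probably owing to receptor evolution or restricted uptake, and then the difference between two treatments no longer isolates what you intended.

In zebrafish embryos, at your concentrations, TY52156 acts selectively on S1pr1, and VPC23019 appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. Both arms therefore inhibit S1pr1, and both should restore lumens. Your contrast would cancel the very contribution you want, and you would give the credit to receptor 3. More clutches would only make you surer of it.

Make TY52156 plus IWR-1 against IWR-1 alone your main comparison, and treat VPC23019 as broad blockade. Don't add JTE013 to exclude S1pr2, since at 50 µM it fails to rescue that receptor's overexpression.

These assignments rest on phenotypes, without binding data, so spend your first clutches checking them. Inject the four mRNAs separately at the one-cell stage: 150–300 pg of s1pr1, 20 pg of s1pr2, and 300 pg of s1pr3a or s1pr5a. Treat with drug or vehicle from 5.5 to 24 hours. TY52156 should lower the affected fraction only for s1pr1. Then pilot the revised comparison, calculate replicates from its variation between clutches, and allow extra embryos for a transient s1pr1 knockout.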